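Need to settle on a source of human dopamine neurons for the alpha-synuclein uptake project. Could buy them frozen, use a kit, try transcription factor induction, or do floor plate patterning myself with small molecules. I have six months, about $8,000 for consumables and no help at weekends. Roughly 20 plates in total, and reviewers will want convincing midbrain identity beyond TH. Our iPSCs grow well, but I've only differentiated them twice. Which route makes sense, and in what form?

I'll do floor plate patterning myself and bank the progenitors at day 16, then thaw them for each set of plates. That gives convincing midbrain identity and confines the difficult part to a few short runs.

Assuming 96-well plates with 60 wells used at 50,000 cells each, I need about 60 million cells. Buying that many would probably swallow the budget or exceed it. Transcription factor induction is quick, but often gives TH-positive cells with incomplete midbrain identity.

1. In month one, I'll follow Nolbrant and colleagues' 2017 protocol on laminin-111, with 10 µM SB431542, 100 nM LDN replacing noggin, and 300 ng/mL SHH-C24II until day 9, then 100 ng/mL FGF8b. I'll test CHIR from 0.6 to 1.0 µM, since the optimum varies by line. A Monday start puts days 2, 4, 7, 9, 11, 14 and 16 on weekdays, with generous Friday feeds. If EN1 stays low despite widespread FOXA2, Hedgehog stimulation may have ended too soon, so I'll compare wells with and without 2 µM purmorphamine through day 16.
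2. In month two, I'll bank three independent runs, aiming for 30 million cells each. Each needs over 70% FOXA2/LMX1A double-positive cells, widespread OTX2 and a majority expressing EN1, which separates midbrain from subthalamic lookalikes.
3. In month three, I'll mature a test thaw to about day 45 with BDNF, GDNF, ascorbate, cAMP and DAPT. I'll show TH together with FOXA2, LMX1A, EN1 and NURR1, and pilot the uptake assay.
4. Months four and five are for the 20 plates, leaving one month spare.

I'll allow roughly $4,000 for culture, $1,500 for antibodies and $1,000 for uptake reagents, keeping $1,500 in reserve. If two patterning attempts miss the mark, that reserve buys a kit, which means less optimizing, though I'd check its schedule for weekend feeds. Otherwise, it can go toward a vial of commercial neurons to confirm the key result.

Since the cultures will be mixed, I'll score uptake within TH-positive cells and include a 4°C control to estimate how much synuclein is merely stuck to the surface.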